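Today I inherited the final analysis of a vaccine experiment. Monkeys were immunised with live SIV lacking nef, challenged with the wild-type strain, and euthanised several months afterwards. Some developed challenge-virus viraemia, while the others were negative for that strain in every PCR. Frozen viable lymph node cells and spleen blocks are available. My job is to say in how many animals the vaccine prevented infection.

I cannot simply count PCR negatives, because an infection suppressed months ago could look identical. Nef, which the vaccine lacks, may have left traces. I will test node T cells against Nef peptides exclusive to the challenge strain, subtract medium-only background, and stain spleen for wild-type Nef. Aviraemic animals reproducibly positive in either assay get their own row, "probable controlled or cleared infection", between the overtly infected and the wholly negative. Validation is thin, so I will check both assays on unchallenged vaccinees. Even complete negatives will not prove that infection was prevented.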